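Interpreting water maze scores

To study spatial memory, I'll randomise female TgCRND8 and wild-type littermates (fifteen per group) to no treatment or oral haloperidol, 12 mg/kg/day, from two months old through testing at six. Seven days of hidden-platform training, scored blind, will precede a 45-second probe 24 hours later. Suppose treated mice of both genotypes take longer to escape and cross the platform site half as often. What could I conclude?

Let's start with what a mouse needs to score well: it must remember the location, and it must swim there. Haloperidol blocks dopamine D2 receptors, and roughly 1 mg/kg can already slow mice or cause catalepsy. We are giving 12 mg/kg daily, right through testing. Oral delivery and four months of tolerance may soften the effect, but we should still expect substantial slowing, floating or reduced effort.

How much would we need to explain the result? Suppose a control swims at roughly 20 cm/s, covering 9 m in the probe. A treated mouse averaging 10 cm/s covers 4.5 m, so with identical memory it crosses the site about half as often and takes longer to escape. That is plausible at this dose, and we would expect it in both genotypes. Blind scoring cannot separate it from forgetting.

So we can conclude that haloperidol impairs water maze performance, but we cannot say that it impairs spatial memory or worsens the transgenic disease. Motor or motivational impairment is the likeliest contributor, although a memory deficit could coexist. We should track swim speed, floating and wall hugging, add visible-platform trials, and compare path efficiency and the fraction of probe distance swum in the target quadrant. Slow but well-targeted searching would indicate preserved memory, whereas untargeted searching with normal swimming and cued performance would support a spatial deficit. To test lasting effects, we should add a group trained after washout, once swim speed has recovered, and ideally a much lower dose.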